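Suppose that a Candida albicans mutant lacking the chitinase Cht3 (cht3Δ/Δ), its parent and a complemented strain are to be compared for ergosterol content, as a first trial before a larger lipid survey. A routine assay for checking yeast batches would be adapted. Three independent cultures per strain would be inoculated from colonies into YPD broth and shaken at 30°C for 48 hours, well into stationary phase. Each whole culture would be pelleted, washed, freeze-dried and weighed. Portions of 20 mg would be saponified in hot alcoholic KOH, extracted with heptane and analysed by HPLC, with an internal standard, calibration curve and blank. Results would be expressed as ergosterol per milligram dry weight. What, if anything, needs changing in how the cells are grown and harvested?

The feature of your mutant most likely to affect harvesting is cell separation. Cht3 helps digest the chitin joining mother and daughter, so you should expect chains or clumps. These would distort optical density and colony counts, and could settle while you withdrew a sample. However, you are pelleting each whole culture and normalizing to dry weight, so neither counting nor sampling from suspension enters the result. Clumps should also pellet at least as readily as single cells through the washes.

Next comes whether the strains will be in comparable states. Ergosterol varies with growth phase, and inoculating from colonies gives uneven starting densities. Yet even a tenfold difference is only about three doublings, or several hours in YPD, which is small against 48 hours ending well into stationary phase. Sterol synthesis also needs oxygen, but the strains share the same shaking conditions, and short chains present little diffusion barrier. YPD at 30°C favours yeast growth, so you are not imposing hyphal induction either.

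By stationary phase, some ergosterol will have been stored as esters in lipid droplets. That could mislead an assay of free sterol, but saponification releases it, so you will measure the total. Ergosterol is too insoluble for much to escape into the washes, which remove residual medium. Hot alcoholic KOH should penetrate clumps and disrupt their membranes whether or not the cells have separated, and the internal standard tracks subsequent extraction losses.

That leaves the denominator. Retained septal chitin adds mass, but chitin is only a few percent of cell dry weight, so even a sizeable increase would barely shift the ratio. Any broader change in cell composition would be a real part of ergosterol per milligram, and the complemented strain tests whether it follows from losing Cht3. A few millilitres of dense culture should supply your 20 mg.

Nothing in the growth or harvest needs changing for this first comparison of total ergosterol in stationary-phase cells, so go ahead as planned.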